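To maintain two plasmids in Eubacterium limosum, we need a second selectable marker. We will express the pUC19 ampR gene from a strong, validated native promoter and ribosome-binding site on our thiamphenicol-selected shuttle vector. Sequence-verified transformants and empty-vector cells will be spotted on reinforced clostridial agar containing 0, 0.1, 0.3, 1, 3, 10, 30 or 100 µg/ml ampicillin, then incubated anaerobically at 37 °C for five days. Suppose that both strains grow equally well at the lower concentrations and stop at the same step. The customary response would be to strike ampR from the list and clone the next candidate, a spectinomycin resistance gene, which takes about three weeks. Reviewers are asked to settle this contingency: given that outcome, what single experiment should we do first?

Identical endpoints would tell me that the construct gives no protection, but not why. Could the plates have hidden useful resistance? A shift smaller than one step could go unseen, although finer ampicillin plates would help only if such a shift exists. I also have to consider what striking the gene would claim. It would mean that ampR is useless in this host, when all I would have seen is a failure with ampicillin on agar. The enzyme hydrolyzes other penicillins too, so the broader verdict assumes that they would all behave alike.

I could not fault that assumption from the facts given. It takes experimental evidence from this species, still limited, to know that it fails. Cells carrying ampR can show no benefit on ampicillin plates while being protected in broth, and they can be selected on plates containing carbenicillin. Why they differ is unresolved. The useful carbenicillin doses cluster tightly around 20 µg/ml, so the customary 100 µg/ml would be expected to stop both strains.

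Because we need to isolate colonies, my first experiment would be a carbenicillin agar titration of the existing transformant beside the empty-vector strain, at 0, 5, 10, 15, 20, 25, 35 and 50 µg/ml, for five days anaerobically at 37 °C. If both stop at the same step, I would subdivide the interval below it. Our exact window is uncertain, but I am confident this test should precede any new cloning.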